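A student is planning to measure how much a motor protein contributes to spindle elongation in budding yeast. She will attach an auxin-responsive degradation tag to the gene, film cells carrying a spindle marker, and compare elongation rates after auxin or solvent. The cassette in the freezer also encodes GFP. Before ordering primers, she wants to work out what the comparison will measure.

Let the elongation rate be f(a), where a is motor activity relative to normal. The untagged parent gives P = f(1). A fusion retaining a fraction r of its activity gives V = f(r) in solvent, and complete depletion gives I = f(0).

The motor's true contribution is 1 − I/P, but she measures 1 − I/V. Since I/P = (V/P)(I/V), these agree when the tagging cost, 1 − V/P, is zero.

If elongation needs high activity, f(r) can already be near f(0). The measured effect then vanishes despite perfect degradation, while a less demanding phenotype may still respond.

She should therefore protect r by fusing only a linker, a minimal degron and HA. GFP can lower r, and she has no need to see the motor itself. It follows that she selects with a separately expressed drug marker, genotypes clones and confirms depletion by HA immunoblot.

Smaller tags are a sensible default on limited evidence. She should check by filming parent and tagged strain, with and without auxin, in at least three biological replicates.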